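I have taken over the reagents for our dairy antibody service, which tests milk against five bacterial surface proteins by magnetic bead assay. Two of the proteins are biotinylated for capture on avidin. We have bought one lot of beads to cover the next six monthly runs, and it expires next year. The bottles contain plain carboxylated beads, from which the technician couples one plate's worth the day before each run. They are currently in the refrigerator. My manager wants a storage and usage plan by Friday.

One lot has to last six months, so I should think about what could age. Storage drift becomes a concern when beads sit at 4°C for weeks with antigen already attached. Less stable proteins, especially biotinylated ones on avidin, can then give stronger or weaker signals, each in its own way. If I were storing finished beads for the whole period, I would freeze them at −80°C in one-run portions immediately after coupling.

But these bottles hold plain beads. There is no protein on them to deteriorate, and the coupled beads wait only one night. The manufacturer's refrigeration advice was written for exactly this kind of stock, so the bottles can stay where they are. This is the plan I'll send.

1. I'll keep the stock refrigerated as labeled, tightly capped and away from light, and record its lot numbers and expiry dates. The antigen stocks will stay under their own suppliers' conditions.
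2. The day before a run, we'll resuspend each bottle and withdraw enough to finish with 60,000 beads per region after washing losses. That covers 96 wells at 500 beads with 25% to spare.
3. We'll couple, load and block by the existing procedure, keeping protein amounts and incubation times the same each month.
4. We'll count the finished beads and leave them overnight in our usual storage buffer at 4°C, wrapped in foil.
5. Next morning we'll resuspend, pool and run them, aiming to read at least 30 beads per region in each well.
6. Every plate will carry blanks and a freshly thawed positive control. I'll log each antigen's control signal within its linear range, because separate couplings can differ, and look into unexpected shifts before releasing results.

I can tell my manager that the present arrangement is sound and that the beads need no freezer space.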